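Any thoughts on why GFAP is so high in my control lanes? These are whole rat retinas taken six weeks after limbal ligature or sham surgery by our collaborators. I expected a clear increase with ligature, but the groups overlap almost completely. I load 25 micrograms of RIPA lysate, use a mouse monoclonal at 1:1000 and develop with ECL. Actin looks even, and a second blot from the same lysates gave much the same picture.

My first suspicion is that the sham retinas really are gliotic. A sham loop left in place can cause inflammation, and one that merely lies flat can raise pressure within three to five weeks despite normal early readings. However, repeating the blot would also reproduce a detection artefact, so I would consider these causes in order:

- The two groups may have had similar insults. Ask your collaborators for each eye's pressures over all six weeks and exactly what the sham involved. A retained loop should be very loose, with visible gaps above the conjunctiva. Look for shams drifting upwards and ligated eyes returning to baseline, then plot GFAP against cumulative pressure.
- The signal may be saturated. Normal retinal astrocytes contain plenty of GFAP, and 25 micrograms with ECL can flatten differences. Try 2 to 10 micrograms, primary at 1:5000 and short digital exposures. Normalise to total protein, because actin saturates too.
- Some of the band may be rat IgG. Its heavy chain runs at about 50 kDa alongside GFAP, and anti-mouse secondaries often recognise it, especially in unperfused tissue. Use a rat-adsorbed secondary or a rabbit GFAP primary.
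- The dissections may include optic nerve head, which is rich enough in GFAP to swamp a retinal change. Ask whether it was removed, and have it punched out next time.

One gel should narrow this down. Run 2.5, 5 and 10 micrograms each of sham, ligated and age-matched unoperated retina, plus a sham lane to cut off and probe with secondary alone. A 50 kDa band on that strip indicates IgG, while separation at lower loads indicates saturation. Shams well above identically dissected unoperated retinas implicate the sham procedure. Use naive animals if possible, since fellow eyes can also react.

If the groups still overlap, stain sections from any fixed eyes. GFAP is normally largely confined to astrocytes at the inner surface, so radial Müller cell labelling reveals gliosis that a whole retina lysate can obscure.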